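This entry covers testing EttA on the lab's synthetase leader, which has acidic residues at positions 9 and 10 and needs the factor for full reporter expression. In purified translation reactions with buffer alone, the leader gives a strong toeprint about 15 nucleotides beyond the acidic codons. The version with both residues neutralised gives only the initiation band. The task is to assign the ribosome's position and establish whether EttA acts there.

Use the ordinary comparison with and without active factor. Some acidic leaders give no band in buffer, probably because ribosomes fall off, and those call for capture with ATPase-deficient EttA-EQ2. This leader already gives a motif-dependent band in buffer. Its ribosomes stay put long enough to be detected, so the mutant is unnecessary.

1. Prepare the native and neutralised templates at equal concentrations. Unequal input would change band strength for reasons unrelated to rescue.
2. Translate each with 5 µM active EttA or an equal volume of its storage buffer. Matching the buffer across these four reactions keeps a salt effect from being credited to the protein.
3. Run a retapamulin or thiostrepton reaction for each template. This marks initiation and confirms that both messages load ribosomes.
4. Include each template without ribosomes. RNA structure can stop reverse transcriptase, and these lanes identify such stops.
5. Extend the labelled primer and resolve the products beside sequencing ladders. Count about 15–16 nucleotides upstream from the toeprint to find the P-site codon, because the enzyme stops at the ribosome's leading edge.
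6. Confirm that the internal band is again missing from the neutralised buffer lane. This ties it to the motif within the same experiment.
7. Compare the two native lanes. If EttA clears or clearly weakens the band at comparable loading, record a stable stall that is rescued. If the band persists, check the protein's activity before reporting that no relief was detected under these conditions.
8. Change residues 9 and 10 individually in the reporter. The P site can lie on an acidic codon or its neighbour, so position alone cannot say which residue is responsible.

File the gel with the assigned codon, the protein batch and the reporter results.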